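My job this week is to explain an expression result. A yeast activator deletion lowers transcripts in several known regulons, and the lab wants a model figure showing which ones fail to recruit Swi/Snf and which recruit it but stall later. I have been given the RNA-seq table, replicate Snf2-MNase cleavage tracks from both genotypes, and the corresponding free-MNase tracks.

Every arrow in that figure depends on calling binding lost or retained. The deletion could also affect the promoter driving free MNase, or the chromatin it cuts. If depth-scaled control signal doubled and I divided by it, I'd draw a twofold recruitment defect that didn't exist.

I'll therefore request westerns for both constructs and lay the control tracks over each other. Should either change with genotype, I'll reference promoters to transcription ends from their own library, since those are accessible and were digested under identical conditions. First I need to confirm that Snf2 isn't sitting at those ends and that the deletion doesn't selectively open or close them.

For each gene, I'll total 500 bp upstream of the start, minding strand, and 500 bp centered on the end. After converting to counts per million and averaging consistent replicates, I'll take log2(upstream/end) and subtract the wild-type value from the mutant's. Free MNase goes through the same arithmetic in a separate panel. If it shifts as far as Snf2, I draw no recruitment arrow.

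Only then will I bring in expression, regulon by regulon, because single-gene calls aren't validated. Small losses could escape me, and reduced Snf2 fusion levels would leave a drop ambiguous, so the key arrows need ChIP.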